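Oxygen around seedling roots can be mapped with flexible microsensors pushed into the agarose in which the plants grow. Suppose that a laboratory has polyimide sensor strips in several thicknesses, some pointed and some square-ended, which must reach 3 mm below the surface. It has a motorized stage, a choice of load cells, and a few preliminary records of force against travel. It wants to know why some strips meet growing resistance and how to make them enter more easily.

Ranking the strips by peak force will not reveal what to change, because that force combines fracture and friction. Over the first millimeter or two, a sharp, thin strip tends to extend a straight crack under nearly steady load. A blunt or thick strip can generate conical cracks and compress the material ahead, raising the slope by a factor of tens or more. Friction can itself alter the load severalfold. Of the following steps, the third and fourth matter most because they separate these causes.

1. Make a provisional prediction. At about 25 µm thickness, points of 15–45° favor straight cracks, while square ends favor cones. Expect either near 60°, or when a 20° point is about 75 µm thick.

2. Run pilots to the full 3 mm in the actual growth gel, including the bluntest strip. Choose a load cell with ample capacity above the largest force.

3. Film insertions into plant-free gel with DiI at 2 mg/mL in ethanol. The dye enters cracks after a lag of seconds and leaves intact gel unstained. Track the tip as well, since penetration falls well short of stage travel when cones form.

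4. Record withdrawal, where substantial force suggests friction or adhesion. Alternatively, compare bare and lubricated strips, imaging both because lubricant might alter the crack.

5. For every trace, fit the slope before puncture, Ki, and after it, Ke, and calculate φ = Ke/Ki. Values below about 0.3 are typical of straight cracks in shallow insertions, but a higher value does not prove cones. Note any switches during insertion, and average only within a mode.

Cones call for trying a sharper or thinner tip, whereas straight cracks with heavy drag call for attention to the surface. Agreement between laboratories is imperfect, and these boundaries are extrapolated at 3 mm, so test them in the medium actually used.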